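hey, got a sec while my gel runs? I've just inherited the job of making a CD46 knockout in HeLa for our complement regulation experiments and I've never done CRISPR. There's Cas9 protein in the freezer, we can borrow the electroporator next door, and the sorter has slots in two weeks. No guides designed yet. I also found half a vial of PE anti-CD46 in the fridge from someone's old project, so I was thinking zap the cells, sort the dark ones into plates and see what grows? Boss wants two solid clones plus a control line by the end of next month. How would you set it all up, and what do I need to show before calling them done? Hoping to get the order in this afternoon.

Yep, that plan works, and the deadline is tight but doable. Book the sorter now and aim to electroporate at least seven days beforehand so existing CD46 can clear.

1. Today, order three chemically modified synthetic sgRNAs, a nontargeting guide and genotyping primers. Use CRISPick or CRISPOR to target an early coding exon shared by all isoforms, checking for matches in related complement genes. Confirm your Cas9 has a nuclear localization signal.

2. While you wait, test the old antibody on parental HeLa and check for mycoplasma. The cells should be uniformly bright, so replace the vial if they aren't.

3. For each guide, mix about 40 pmol Cas9 with 100 pmol sgRNA for 15 minutes at room temperature. Electroporate around 200,000 cells using the instrument's HeLa program.

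4. Stain on day five to seven and pick the best two pools. Freeze some as backup.

5. Sort live, PE-negative single cells into two 96-well plates per guide, using 50% conditioned medium. Collect a bulk negative population too, and put the nontargeting cells through the sorter as your control pool.

6. Mark wells with single colonies during the first week, then expand about a dozen after two to three weeks.

Call them done when you have two clones, ideally from different guides, with background-level flow staining, no protein by western using a different epitope, and disruptive edits with no wild-type allele. HeLa is aneuploid, so there may be more than two alleles, and amplicon sequencing resolves messy Sanger traces. Freeze early stocks and repeat the mycoplasma test.

Check CD55 and CD59 against the control too, because clonal differences in either could masquerade as a CD46 effect in complement assays. Re-expressing CD46 is the best later proof of a phenotype. If cloning runs late, the bulk negative cells will get your experiments started.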